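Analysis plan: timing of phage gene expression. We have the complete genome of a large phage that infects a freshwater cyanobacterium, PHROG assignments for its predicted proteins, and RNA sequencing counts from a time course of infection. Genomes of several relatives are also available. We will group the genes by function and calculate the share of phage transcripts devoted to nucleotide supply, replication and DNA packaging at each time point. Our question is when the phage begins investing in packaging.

Functional categories arise by inheritance: a protein matches a family and receives whatever name that family was given. The E-value measures only the match. One wrongly named, strongly expressed early gene could therefore make packaging appear to start early. This is a realistic risk, since phrog_800, called a small terminase in September 2021, is probably a deoxynucleoside kinase. We will settle the categories before summing any counts.

1. We will build HHblits profiles against UniRef30 and accept PHROG matches with probability of at least 80% and E-value of at most 1e-4.
2. We will list normally single roles that appear twice. Between two small terminases, we will favor the one adjoining the large subunit and investigate the other.
3. We will search every profile against pdb70, including those with confident names, because searching only unknown proteins would miss these errors. We will consider hits above 80% probability and below an E-value of 1e-3, and will not transfer a whole function from one small domain.
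4. We will ask which candidate function fits the pathway of the neighboring genes.
5. Where structure and context agree on an alternative, we will reassign the gene regardless of its family score, recording the old label, release and evidence. Supported labels will stay, and odd position alone will not remove one. Conflicting or uninformative cases will be classed as uncertain.
6. We will confirm that each revised arrangement recurs in relatives and that another gene covers any essential role removed. Shared labels will not count as confirmation.
7. At each time point, we will divide each category's length-normalized counts by the total for all phage genes.

We do not know how often labels are wrong, so we will plot the curves with both original and reviewed categories. Any onset that depends on a reassigned gene will be reported as resting on a computational inference.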